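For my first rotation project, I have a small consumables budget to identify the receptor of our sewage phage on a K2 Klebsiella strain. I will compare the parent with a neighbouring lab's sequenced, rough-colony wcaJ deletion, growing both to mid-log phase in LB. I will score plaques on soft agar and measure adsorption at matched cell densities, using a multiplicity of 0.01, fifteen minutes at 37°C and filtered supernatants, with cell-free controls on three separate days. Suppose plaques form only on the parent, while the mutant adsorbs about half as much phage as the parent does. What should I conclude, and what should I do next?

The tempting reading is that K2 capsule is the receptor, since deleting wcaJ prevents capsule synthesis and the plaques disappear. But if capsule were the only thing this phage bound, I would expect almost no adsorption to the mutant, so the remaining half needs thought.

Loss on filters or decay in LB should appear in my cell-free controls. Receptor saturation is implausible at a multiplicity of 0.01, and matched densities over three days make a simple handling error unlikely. That leaves my premise that the mutant has no capsule. Would colony appearance reveal a remnant large enough to bind phage? With one phage per hundred cells, very little might suffice, and the colonies could still look rough.

One could not tell from the gene's function, but limited experimental data indicate that a wcaJ deletion can keep high-molecular-weight polysaccharide, along with substantial adsorption. Laboratories disagree on this, and the link is only a correlation, so my strain needs its own test.

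For now I will report lost plaques and reduced adsorption, without calling the remainder capsule-independent. I will borrow a second capsule mutant, extract polysaccharide from about 10⁹ cells of each of the three strains, and compare sizes by 12% SDS-PAGE with alcian blue. Alongside, I will sample adsorption to the mutants at ten minutes and an hour. Binding that climbs only where large polymer remains would point to that material, while binding in its absence would justify looking for another receptor.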